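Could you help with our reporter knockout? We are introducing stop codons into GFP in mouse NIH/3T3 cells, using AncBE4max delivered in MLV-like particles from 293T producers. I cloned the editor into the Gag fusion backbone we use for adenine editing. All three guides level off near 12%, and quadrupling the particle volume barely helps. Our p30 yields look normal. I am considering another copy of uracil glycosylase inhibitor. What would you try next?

I would first recode the fusion's Gag for human cells. If your backbone carries the native viral sequence, it can limit editor supply, because Gag and editor are made as one protein. A fast adenine editor may have tolerated that shortage.

Neither your yield nor your plateau rules this out. Helper Gag-Pol makes particles without any cargo, and poorly filled particles could saturate uptake.

1. Order the Gag segment with human-optimized codons and identical amino acids. Your recipients are mouse cells, but translation happens in the human producers.
2. Keep the export signals, protease cleavage site, localization signals, tag and editor sequence. Do not alter the helper.
3. Make old and new particles side by side. Per 75 cm² flask, begin with 400 ng envelope, 3,375 ng helper, 1,125 ng fusion and 4,400 ng guide plasmid.
4. Run Cas9 and p30 ELISAs. Estimate particles as 0.2 × p30 molecules / 1,800, assuming that 20% of p30 is in particles and each holds 1,800 copies. The editor-to-p30 ratio tells you whether each particle carries more.
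5. Run both dose curves, then compare the versions at a matched dose with all three guides, pairing results by site.

If cargo and editing climb together, you were short of editor. If cargo stays flat, check fusion expression and titrate fusion against helper. If only cargo climbs, investigate uracil repair, along with guide loading, cargo release and deaminase activity.

About twice the cargo is a reasonable hope. Editing can improve severalfold at some sites, but expect less at most. The evidence is narrow, and it does not tell us whether recoding beats an extra inhibitor, so let your own measurements decide. Whatever efficiency you reach, report it for that particular formulation.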